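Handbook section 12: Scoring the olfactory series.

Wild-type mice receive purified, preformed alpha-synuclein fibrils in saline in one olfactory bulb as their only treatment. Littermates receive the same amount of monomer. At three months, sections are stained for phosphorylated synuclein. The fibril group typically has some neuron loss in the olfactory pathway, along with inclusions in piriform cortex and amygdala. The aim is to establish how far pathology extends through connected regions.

Most people would begin by counting inclusion-bearing neurons against the monomer controls, and that is the right approach here.

1. Confirm what was injected. When an AAV-encoded protein kills a projection, vector escaping from its terminals may transduce target cells and mimic spread, which even a high-dose reporter-only control cannot exclude. These mice received protein alone. There is no vector to escape, so reporter co-injections and vector genome assays are unnecessary.

2. Stain both groups in the same batch, because the monomer sections establish the background from surgery and staining.

3. Count positive neurons at matched anatomical levels on coded slides, so that sampling and expectation do not shape the result. Divide each count by the area examined.

4. Record neuron density as well, since cell death can lower the inclusion count in a badly affected region.

5. Compare groups with one value per mouse for each region, because sections from one animal are not independent.

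6. Report the distribution as the extent of seeded pathology. Counts alone do not establish how many synapses were crossed.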